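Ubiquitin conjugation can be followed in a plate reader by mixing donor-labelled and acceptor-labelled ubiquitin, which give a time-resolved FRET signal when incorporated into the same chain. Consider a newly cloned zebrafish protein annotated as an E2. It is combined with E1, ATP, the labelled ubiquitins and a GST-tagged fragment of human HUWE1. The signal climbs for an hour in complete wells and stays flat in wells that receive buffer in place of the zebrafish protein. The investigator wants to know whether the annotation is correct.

Buffer wells remove the protein's presence along with its chemistry. Truncated HUWE1 can make chains with an E2 variant that cannot carry ubiquitin, and changing the detector does not resolve that ambiguity. Evidence for this effect is limited, so test your own system. Add wells containing an equal concentration of folded E2 whose catalytic cysteine is replaced by alanine. Separately, incubate each form with E1, ubiquitin and magnesium-ATP, and look on a nonreducing gel for an 8.5 kDa shift that reduction removes. Infer transfer only if the wild type both charges and raises the signal, while the mutant does neither.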